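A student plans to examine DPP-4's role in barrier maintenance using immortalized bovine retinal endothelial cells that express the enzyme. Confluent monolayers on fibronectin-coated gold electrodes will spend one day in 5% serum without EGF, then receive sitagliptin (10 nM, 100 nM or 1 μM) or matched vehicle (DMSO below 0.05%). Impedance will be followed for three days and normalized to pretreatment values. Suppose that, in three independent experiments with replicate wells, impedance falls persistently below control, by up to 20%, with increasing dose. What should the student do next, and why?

Impedance reports how well the cells obstruct current, which depends on their junctions, their attachment and how much electrode they cover. A fall of 20% could therefore reflect looser junctions, altered adhesion or modest cell loss. Sitagliptin is unlikely to be frankly toxic at these concentrations, and matched DMSO accounts for the solvent, but the trace alone cannot locate the change.

Could the same curves appear if DPP-4 played no part? That would require another target responding at 1 μM or below. Sitagliptin inhibits DPP-4 half-maximally at roughly 20 nM, whereas its relatives DPP-8 and DPP-9 need tens of micromolar or more. Your doses should give roughly partial, substantial and nearly complete DPP-4 inhibition while barely touching those enzymes. An unknown target is possible, but a graded response across this range makes it the less likely explanation. I would be more suspicious if almost all the effect appeared between 100 nM and 1 μM.

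The serum also supplies soluble DPP-4, which the drug will inhibit alongside the cellular enzyme. That would still be an on-target effect, but it matters if you want to credit the cells' own enzyme.

I would take the result as reasonable evidence that DPP-4 activity helps maintain the monolayer, and next establish whether the barrier itself has changed. Repeat the treatment, measuring tracer flux across inserts, counting nuclei, and staining claudin-5 and VE-cadherin at a time when impedance is reduced. Greater flux and altered junctions with unchanged cell coverage would show a real permeability defect. Then, as ordinary confirmation of the target, check that an unrelated inhibitor such as linagliptin reproduces the effect, which I expect it will. DPP-4 knockdown can subsequently separate the cellular enzyme's contribution from the serum's.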